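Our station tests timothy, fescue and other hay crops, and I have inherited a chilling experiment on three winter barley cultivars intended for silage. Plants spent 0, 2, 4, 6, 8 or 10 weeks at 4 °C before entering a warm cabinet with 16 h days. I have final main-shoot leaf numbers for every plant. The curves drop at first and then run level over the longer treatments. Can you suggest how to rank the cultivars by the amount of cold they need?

The crop in this cabinet is winter barley, and that makes the level part of your curves meaningful. In a winter cereal, chilling reduces the number of leaves initiated before the apex turns reproductive. Once extra cold removes no more leaves, vernalization is saturated.

Flat counts would deserve suspicion in your station's timothy, whose heading may depend strongly on cold while its leaf number barely moves. There you would need heading records and tiller scores at a specified photoperiod. For barley, the measurements you already have answer the question.

For each cultivar, fit a descending line that joins a horizontal plateau, using individual plant counts against weeks of cold. The join estimates the chilling needed for saturation. Check the fit against the treatment means, and obtain an interval for the join by resampling plants within treatments. Then rank the cultivars by that duration, leaving any pair tied if their difference is within its uncertainty. Report the ranking with the chilling temperature and the 16 h daylength.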